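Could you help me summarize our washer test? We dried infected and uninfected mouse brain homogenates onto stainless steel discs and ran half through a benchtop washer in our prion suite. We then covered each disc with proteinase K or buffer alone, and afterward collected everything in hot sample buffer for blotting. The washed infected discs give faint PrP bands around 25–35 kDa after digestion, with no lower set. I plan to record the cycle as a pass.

You digested the protein while it was still on steel, where resistant PrP can weaken without dropping the usual 6–8 kDa. Hold off on that pass.

Check that matched uninfected discs show strong PrP without enzyme and none with it, titrating the enzyme if signal remains. Confirm that free infected homogenate shifts and free uninfected homogenate clears. If so, record your faint, unshifted bands as residual contamination.

This pattern rests on limited evidence from beads, so use your unwashed infected discs to establish how discs behave.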